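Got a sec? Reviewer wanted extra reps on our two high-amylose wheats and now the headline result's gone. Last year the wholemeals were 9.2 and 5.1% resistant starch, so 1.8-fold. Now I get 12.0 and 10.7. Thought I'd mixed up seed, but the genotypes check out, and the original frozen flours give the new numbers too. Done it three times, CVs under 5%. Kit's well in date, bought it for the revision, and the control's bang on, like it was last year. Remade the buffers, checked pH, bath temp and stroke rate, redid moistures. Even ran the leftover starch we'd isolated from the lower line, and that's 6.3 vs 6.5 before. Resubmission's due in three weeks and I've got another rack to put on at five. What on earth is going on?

My best bet is the new kit's pancreatic amylase. Changing lots can double a wheat wholemeal reading while isolated starch and the control stay put. Flours shift unequally, so even a side-by-side ratio can change. The mechanism is uncertain, but lots may differ in how they cope with flour protein or inhibitors.

Use the five o'clock rack for both original flours, the isolated starch and the control, in duplicate:

1. Most importantly, run the new amylase alongside the old or a borrowed lot, keeping all other reagents identical.

2. If there's room, pretreat with pepsin (about 1 mg/mL, pH 2, 37 °C, 30 minutes), then return to pH 6. Include an acid-only control. A drop specific to pepsin-treated flours implicates protein, as either barrier or inhibitor.

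3. Double the amylase in spare tubes. A drop confined to the flours suggests enzyme is limiting, though this adds contaminating protease too.

Send the supplier both amylase lot numbers today, ask what changed and request another lot.

Don't pool the two years or assume either ratio is the true value. Run all the biological replicates side by side with each of two lots, and start isolating starch from both lines as your fallback. A gap there is a defensible starch difference, but doesn't replace the wholemeal result. If lots disagree, report each separately, claim only what both support, which probably means dropping the 1.8-fold, and ask for an extension early.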